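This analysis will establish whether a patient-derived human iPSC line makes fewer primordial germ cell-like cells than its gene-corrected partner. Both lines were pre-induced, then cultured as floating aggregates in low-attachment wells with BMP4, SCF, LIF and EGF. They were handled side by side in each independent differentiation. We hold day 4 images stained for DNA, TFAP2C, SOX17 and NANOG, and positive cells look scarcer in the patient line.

The usual approach is to compare marker-positive fractions and attribute the gap to the lines, which can mislead when induction depends on a Geltrex overlay. In those cultures, which receive no BMP4, matrix added about 2 hours after seeding permits germ cell fate, whereas matrix added at 24 hours gives epiblast-like or amniotic cysts without it. A scheduling difference can then pass for a genetic defect.

Our cells were induced by cytokines in floating aggregates, so there is no overlay time to account for. The standard comparison will go ahead.

1. Segment nuclei with line identity concealed, using the same thresholds for both lines within a run.
2. Count cells positive for TFAP2C, SOX17 and NANOG together, since SOX17 alone would include endoderm.
3. Divide by all nuclei to obtain one yield per line per differentiation.
4. Subtract the patient yield from the corrected yield within each differentiation, and report the mean difference with its confidence interval.

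A consistent deficit will be read as reduced germ cell-like yield in the patient line under this protocol.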